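Staining for the protein Vasa is meant to reveal a fly's germ cells. One standard antibody, though, binds the Drosophila melanogaster version and misses that of D. simulans. In hybrids, young germ cells may display only the latter, so occupied tissue looks empty.

Likewise, antibodies to a subunit of HIV's envelope protein can stain the free subunit on a blot yet miss its probable uncut precursor, exaggerating how much was cut. Nobody knows why. In both cases, success with one form conceals blindness to another.

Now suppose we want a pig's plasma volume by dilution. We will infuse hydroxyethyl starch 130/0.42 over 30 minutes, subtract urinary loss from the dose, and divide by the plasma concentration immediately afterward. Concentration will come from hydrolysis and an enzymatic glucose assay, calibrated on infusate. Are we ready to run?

Again we are trusting a narrow detector beyond the material it was proved on. The enzyme is our antibody, and hydroxyethylated glucose is the version it misses. That version becomes commoner in blood, probably because lightly substituted starch disappears first. We would divide by too small a concentration and overestimate the volume.

You may object that we sample immediately. But in pigs, most of the change has happened by then. A total-glucose assay reads some 15–30% higher at that moment, and still does four hours later. So change the plan: assay the hydrolysates with o-toluidine, process infusate standards identically, and divide by that concentration.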